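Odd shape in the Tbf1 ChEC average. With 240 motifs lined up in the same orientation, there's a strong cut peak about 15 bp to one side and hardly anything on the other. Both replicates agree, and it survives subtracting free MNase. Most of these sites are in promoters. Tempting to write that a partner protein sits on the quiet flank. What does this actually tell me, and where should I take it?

It tells you that the tethered MNase cuts one side of the motif more readily, and the likeliest reason is geometry. Where cuts fall depends on the position and flexibility of the tagged terminus. Tbf1 binds in a fixed orientation with its Myb domain near the C terminus, so a C-terminal MNase could easily favour one flank. Free MNase can't control for that, and the pattern alone isn't evidence for a partner.

I'd take it in this order:

1. Plot individual sites as a heatmap, using fragment ends from your earliest time point. Check that a few strong promoters or tandem motifs aren't driving the average.
2. Split sites by motif direction relative to the gene, and overlay nucleosome maps. Asymmetry that follows the motif fits geometry, while asymmetry that follows the promoter suggests chromatin.
3. Compare the flanks for AT content, which MNase favours and subtraction corrects imperfectly, and look for a second motif at fixed spacing.
4. Move MNase to the other terminus, keeping the standard linker of about 33 residues. This is the most direct test, since switching ends can make one-sided cutting symmetric, whereas changing linker length may barely shift it. Cuts appearing on the quiet side would point to reach. An unchanged pattern is less conclusive.

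If a candidate partner emerges, deplete it or mutate its site and ask whether that flank opens while Tbf1 stays bound. For now, I'd write that "cleavage is asymmetric relative to the motif, consistent with oriented binding of the fusion."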